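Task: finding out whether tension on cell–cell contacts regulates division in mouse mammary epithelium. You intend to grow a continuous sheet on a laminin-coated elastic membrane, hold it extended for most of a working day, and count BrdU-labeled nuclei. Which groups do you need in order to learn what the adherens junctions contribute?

Set up stretched and unstretched pairs both with vehicle and with a focal adhesion kinase (FAK) inhibitor, present before and throughout stretch. Untreated pairs can mislead. Confluent A431 carcinoma cells show no clear proliferation response to stretch alone, yet show a junction-dependent drop with FAK inhibited. Stretch-activated FAK probably offsets that drop. Findings vary among labs, so treat this as a risk to check in mammary cells. Compare the stretched-to-unstretched labeling ratios, and if the inhibitor lowers the ratio, test α-catenin against control knockdown with the drug still present.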